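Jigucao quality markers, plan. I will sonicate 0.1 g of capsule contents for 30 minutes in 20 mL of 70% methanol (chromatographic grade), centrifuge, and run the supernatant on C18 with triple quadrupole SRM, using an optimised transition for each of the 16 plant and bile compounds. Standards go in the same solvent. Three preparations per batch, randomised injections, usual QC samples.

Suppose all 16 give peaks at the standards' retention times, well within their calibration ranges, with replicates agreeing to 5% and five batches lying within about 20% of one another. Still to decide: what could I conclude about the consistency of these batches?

An SRM peak records ions that match a selected precursor mass and fragment mass at a particular retention time. Apparent consistency could be false if a constant background supplied much of that signal, and the shared 70% methanol is one candidate. However, an impurity would have to match all three properties and be abundant enough to rival peaks well within the calibration range. That is unlikely with chromatographic-grade solvent, particularly across 16 chemically varied compounds. The standards contain the same solvent, so such a contribution would also appear in blanks and as a raised calibration intercept. If an analyte were absent, its trace should show baseline or slight carryover, rather than a substantial peak.

The capsule itself is a more credible source of overlap, since isomeric bile acids and flavonoid glycosides can share transitions. C18 commonly separates these, and peaks matching the standards' retention times support the assignments. An unresolved isomer would have to supply a large share of a peak to conceal a major batch difference. That might affect an individual marker, but is unlikely to create agreement across the whole panel. Ion suppression could shift absolute amounts, but should be similar among batches of one formulation.

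The supported conclusion is that these five batches are consistent to within about 20% in the 16 measured markers. With replicates agreeing to 5%, the larger differences probably reflect real, modest batch variation. Whether that spread is acceptable depends on the product specification, and the conclusion does not extend to unmeasured constituents or to efficacy.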